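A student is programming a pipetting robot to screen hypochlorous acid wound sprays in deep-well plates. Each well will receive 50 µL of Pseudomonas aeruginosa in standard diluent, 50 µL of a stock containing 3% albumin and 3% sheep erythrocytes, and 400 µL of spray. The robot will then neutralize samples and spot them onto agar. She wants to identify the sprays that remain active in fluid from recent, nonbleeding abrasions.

These wells contain red cells but hardly any peptides, whereas the target fluid has many peptides and few red cells.

**1. Why does that matter if total protein is realistic?**

Chlorine consumption depends on what the load is made of, at any assay volume. Erythrocytes may quench chlorine excessively, so useful sprays could fail. Low albumin alone errs the other way, probably because it lacks exudate's reactive protein fragments.

**2. What should the robot dispense?**

It should combine 50 µL of 3 g/L bovine serum albumin with 50 µL of bacteria in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2). After two minutes, it adds 400 µL of spray, leaving 2 g/L peptone and 0.3 g/L albumin. It neutralizes samples after 1, 5 and 15 minutes, including those from standard clean and dirty comparison wells.

**3. How can she check the substitute?**

Validation is sparse, so she should include wells with sterile-filtered acute exudate replacing albumin and bacteria in standard diluent. She needs a spray that kills only partially, because total killing conceals differences between loads.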